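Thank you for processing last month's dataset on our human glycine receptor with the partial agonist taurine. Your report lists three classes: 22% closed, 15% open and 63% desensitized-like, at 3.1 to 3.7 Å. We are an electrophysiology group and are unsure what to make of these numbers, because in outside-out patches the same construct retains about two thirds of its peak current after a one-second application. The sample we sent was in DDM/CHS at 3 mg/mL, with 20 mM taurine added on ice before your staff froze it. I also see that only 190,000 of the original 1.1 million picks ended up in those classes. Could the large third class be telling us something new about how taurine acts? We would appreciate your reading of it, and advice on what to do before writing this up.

I would not read the third class as a new taurine mechanism yet. Your patches report the first second, whereas the grid sample probably saw taurine for minutes, so 63% desensitized is quite plausible. Detergent and cold may shift the balance further, and glycine receptor state distributions are known to differ between membrane mimetics.

The percentages are also not true occupancies. Keeping 17% of picks is ordinary, but selection can favor the best-ordered states, and similar conformations are easily misassigned.

Before writing up, I would do the following, in order:

1. Apply 20 mM taurine to patches until the current plateaus, for several minutes if possible, and compare with saturating glycine. Check recovery to exclude rundown, watch for chloride shifts, and repeat cold if practical. A much smaller steady current would largely resolve the discrepancy.
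2. Check the assignment against published open, desensitized and taurine-bound structures. A desensitized pore should be open at the 9′ leucine and constricted near the −2′ proline, so confirm that local resolution supports both. Look for taurine density and loop C closure in every class.
3. Ask us to repeat the classification from a broader cleaned particle set, focusing on the transmembrane domain, with three to eight classes and several random starts. Report the range of fractions obtained.
4. If the mismatch persists or you want a mechanistic claim, freeze taurine and glycine samples side by side, ideally in nanodiscs, with matched incubation times at your recording temperature. A reproducible structural feature unique to taurine would then merit testing by mutagenesis.

For now, describe three conformations observed in detergent after prolonged taurine exposure, and call the numbers particle fractions. Your closed class may prove the most informative. If taurine is bound, it could be the pre-open state implicated in partial agonism, which you could relate to single-channel shut times.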